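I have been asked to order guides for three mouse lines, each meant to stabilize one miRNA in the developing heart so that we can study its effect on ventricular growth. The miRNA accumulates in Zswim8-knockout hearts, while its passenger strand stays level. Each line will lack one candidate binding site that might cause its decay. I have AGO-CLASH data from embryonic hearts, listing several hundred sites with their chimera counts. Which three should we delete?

A year of breeding rests on this choice. The highest counts could easily belong to ordinary targets, since counts track expression, binding and ligation efficiency. Decay usually needs extensive 3′ pairing that reshapes AGO, so I will take even modest counts as evidence of binding and choose by pairing.

After extending peaks about 10 nucleotides upstream and predicting duplexes, I will keep UTR and noncoding sites with a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Both paired segments need positive vertebrate phyloP scores. Then I will run RNAhybrid with only the miRNA's 3′ region and take the three most negative energies.

Labs report mixed results with this approach, so I should check that Cyrano ranks high for miR-7, although known triggers shaped these filters. Before we commit any mice, I want CRISPR interference and site deletions in cells to show the miRNA rising without its passenger strand. Most candidates will probably fail, so the mouse order must wait.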